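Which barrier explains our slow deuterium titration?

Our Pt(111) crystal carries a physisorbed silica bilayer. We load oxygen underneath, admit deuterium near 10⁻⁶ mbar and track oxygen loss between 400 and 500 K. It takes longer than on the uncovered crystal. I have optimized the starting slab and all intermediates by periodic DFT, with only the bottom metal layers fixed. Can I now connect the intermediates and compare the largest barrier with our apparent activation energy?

Best answer: Your bilayer is only physisorbed, so nothing you describe establishes its registry, meaning its lateral position over the metal. Your optimizations let the entire sheet slide for each intermediate, which a real sheet anchored over unreacted surface may not do. That choice can move a barrier by around 0.7 eV. Pinning could forbid real sliding, however, so you need both limits. Avoid freezing the film outright, since preventing lifting probably overstates repulsion.

1. Build all states from the optimized starting slab, always relaxing the adsorbates and upper platinum layers.
2. Keep your fully relaxed series, and note how far the silica travels.
3. Add a series with x and y of every film atom fixed at the starting values and z free.
4. Run nudged elastic bands within each series and on bare platinum. Never combine energies across series. Use low oxygen coverage for deuterium dissociation and intermediate coverage for water formation.
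5. Calculate deuterium entry and water escape through each silica layer, since endpoints conceal these barriers. For deuterium adsorption and desorption, the highest point along the path is the transition state.
6. Apply k = (k_BT/h) exp(−ΔG‡/k_BT), with the appropriate site area and pressure factors, and solve each series' kinetics separately.
7. Multiply each step's forward and reverse constants by the same factor, preserving equilibrium, and see whether oxygen loss responds. At your pressure, entry may control the rate even if the water barriers differ greatly.
8. Estimate trapped water coverage by dividing its formation rate per site by its escape constant. Recheck this if you raise the pressure.
9. Compare both models' rates and apparent activation energies with your measurements.

Rely on conclusions that survive both treatments, and quote the others as ranges. Absolute rates can be off by orders of magnitude, and your data may not reveal which treatment is right.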